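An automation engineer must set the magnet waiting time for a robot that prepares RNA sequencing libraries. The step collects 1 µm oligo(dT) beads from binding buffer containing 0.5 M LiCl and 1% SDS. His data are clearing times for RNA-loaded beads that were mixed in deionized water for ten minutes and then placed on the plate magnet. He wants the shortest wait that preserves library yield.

**Copying the measured time is customary, so where does it fail?**
It treats water as a single-bead reference. Even with vigorous mixing, loaded beads there can become 3–6 µm clumps within minutes, and clumps reach the magnet sooner.

**What would happen on the robot?**
Despite charge screening, beads in this salt and SDS mixture stay about 1.1 µm across. They migrate more slowly, so early aspiration would discard mRNA.

**How should he set the wait?**
He should disperse loaded beads in binding buffer, verify microscopically that they are single, and time their collection.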